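The clear zone around a sulfonamide spot can stay empty for two days on a plate of pooled laboratory E. coli mutants. Resistant cells are there, but grow so slowly under the drug that the plates need about a week.

In certain mice with deficient uterine glands and a weak progesterone response, the implantation signal LIF fails on the normal day but works a day later, once the uterus is ready. In each case, a schedule suited to faster subjects makes lateness look like inability.

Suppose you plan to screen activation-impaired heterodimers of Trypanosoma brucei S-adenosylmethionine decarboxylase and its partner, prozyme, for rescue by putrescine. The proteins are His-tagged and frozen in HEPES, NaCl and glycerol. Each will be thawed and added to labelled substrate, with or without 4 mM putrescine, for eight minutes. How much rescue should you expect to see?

This screen judges impaired subjects once, just after treatment begins, when a slow responder is hard to tell from a nonresponder. The acid quench corresponds to the two-day plate reading, and the protein to the unready uterus. Expect rescue to be understated, perhaps enough to misclassify a responsive mutant. Unlike a plate, however, a reaction cannot simply be left longer, because it consumes substrate and averages early rates with late ones.

Putrescine appears to activate this enzyme slowly even at millimolar levels, so put the wait before the reaction.

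1. Prepare each protein without substrate, using up to 15 µM for weak heterodimers.
2. Add 4 mM putrescine to one arm and buffer to the other.
3. Cap both and incubate for two hours at 37°C. Basal activity reportedly holds steady, but confirm this for your mutants.
4. Start with prewarmed substrate, maintaining the putrescine concentration, and quench within the linear range.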